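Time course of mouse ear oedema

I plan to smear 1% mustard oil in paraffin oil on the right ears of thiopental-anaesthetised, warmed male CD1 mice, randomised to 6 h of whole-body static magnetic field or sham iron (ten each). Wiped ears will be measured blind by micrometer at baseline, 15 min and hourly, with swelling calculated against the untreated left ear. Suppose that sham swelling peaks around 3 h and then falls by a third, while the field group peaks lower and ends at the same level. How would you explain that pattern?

Let's start with what the micrometer feels: tissue thickness, made up mostly of leaked plasma on top of the normal ear, with a little from dilated vessels. Mustard oil activates TRPA1 on sensory nerves, which release peptides that make vessels leak. Thickness rises while leakage exceeds drainage and falls once drainage wins. Wiping removes the oil film, and both groups get the same squeezing, so if the field did nothing we would expect overlapping curves.

We are subtracting the left ear, so could that swell too, through reflexes or absorbed irritant? To fake a lower peak, it would have to swell more in the field group by the whole gap between the curves. This response is overwhelmingly local, and any small crossover should be shared by both groups. Our baseline readings let us confirm that the left ears stay flat and that the right ears alone give the same pattern.

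We might also wonder about ear perfusion, since cooling or deeper anaesthesia could reduce leakage. That would need a consistent difference between groups. With randomised, warmed mice under the same anaesthetic, iron as a sham, and a static field that deposits no heat, we have little reason to expect one.

So, provided that the gap exceeds the scatter between mice, we would read this as the field blunting the peak of acute oedema. The curves meet because the shams lose their extra fluid as the stimulus fades, dropping to two thirds of their peak, while the field group has less to lose. Later swelling may also depend on processes that the field affects less. The shared endpoint does not cancel the earlier difference, and it gives no evidence of faster resolution or benefit at 6 h. We would report a transient reduction in swelling, with thickness alone leaving the mechanism open.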